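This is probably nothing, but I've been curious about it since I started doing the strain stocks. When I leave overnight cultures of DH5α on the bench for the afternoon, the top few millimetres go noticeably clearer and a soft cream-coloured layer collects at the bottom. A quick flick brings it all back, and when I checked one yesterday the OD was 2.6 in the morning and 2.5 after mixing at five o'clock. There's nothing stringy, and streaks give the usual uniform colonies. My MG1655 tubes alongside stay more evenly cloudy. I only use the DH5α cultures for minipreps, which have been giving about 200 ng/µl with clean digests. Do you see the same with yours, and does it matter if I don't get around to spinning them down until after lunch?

That's normal settling, and spinning them down after lunch is fine. DH5α is commonly a poor swimmer, so it sinks once the shaking stops, while more motile MG1655 stocks tend to stay suspended. Your OD readings of 2.6 and 2.5 are effectively identical, and 200 ng/µl with clean digests says the plasmid isn't suffering.

Just give the tubes a flick before taking any out, so you get the usual amount of cells. If the prep will have to wait until tomorrow, spin them down, pour off the medium and keep the pellets at −20°C, where they will be good for weeks. For the strain stocks, freeze a well-mixed portion in the morning while the culture is fresh.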